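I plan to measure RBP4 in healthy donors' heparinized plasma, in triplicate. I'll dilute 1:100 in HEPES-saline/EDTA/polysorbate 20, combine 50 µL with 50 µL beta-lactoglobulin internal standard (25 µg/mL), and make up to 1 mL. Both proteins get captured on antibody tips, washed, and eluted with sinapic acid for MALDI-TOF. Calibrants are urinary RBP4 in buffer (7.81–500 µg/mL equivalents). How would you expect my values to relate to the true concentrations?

If my values came out wrong despite a clean curve and tight triplicates, I would look first at capture, because buffer calibrants can't reveal interference from plasma. Plasma RBP4 is largely bound to transthyretin, which could hide an epitope, and beta-lactoglobulin wouldn't correct for that. But the overall dilution is 2,000-fold, leaving roughly 1 nM RBP4 and 2 nM transthyretin. With a dissociation constant of roughly 100 nM or more, only a few percent at most stays complexed. Each sample contains just 0.5 µL of plasma, so any donor antibodies against milk protein should be swamped by 1.25 µg of internal standard. Washing then removes most of the salt, heparin and bulk protein before ionization. I can't see enough matrix surviving to cause a large bias.

I also wonder about the calibrant, since urinary RBP4 can contain substantial amounts of C-terminally truncated protein, whereas healthy plasma contains mainly the full-length form and that lacking one leucine. Assigning the whole calibrant concentration to one peak would inflate my results. However, these forms should ionize similarly and, unless the antibody targets the C-terminus, be captured similarly, so summing their signals in both calibrants and samples deals with this.

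I would therefore expect the values to track the true concentrations closely, within roughly 10–20%, provided the calibrant's stated concentration is accurate. Using summed RBP4 signal relative to beta-lactoglobulin, healthy donors should mostly read around 20–60 µg/mL, comfortably inside the curve.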